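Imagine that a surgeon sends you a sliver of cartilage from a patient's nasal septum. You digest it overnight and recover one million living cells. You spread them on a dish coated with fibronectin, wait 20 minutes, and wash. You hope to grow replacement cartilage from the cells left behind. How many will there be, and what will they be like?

Multiply your input by 0.55, and plan for about 550,000. Progenitor frequency would suggest 10,000 and articular cartilage 100,000, but fibronectin catches septal cells broadly.

Grow that half, and its stem cell markers and expansion resemble those of washed-off and unsorted cells. Nor has it shown better matrix than the unsorted digest, which remains your reasonable default. Evidence points both ways on collagen expression and on whether washed-off cells are multipotent, so keep all three populations and test them together. Because laboratories get mixed results, count and compare for yourselves in several donors.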